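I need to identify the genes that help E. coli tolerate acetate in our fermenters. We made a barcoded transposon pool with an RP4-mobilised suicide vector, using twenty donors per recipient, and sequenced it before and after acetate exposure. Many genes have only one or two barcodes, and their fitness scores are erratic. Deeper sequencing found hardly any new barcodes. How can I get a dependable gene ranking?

You need more independent insertions, which means rebuilding the pool. The bottleneck may be the mating itself. Without entry exclusion on the vector, abundant donors repeatedly engage recipients and can kill them, taking their barcodes with them.

First, add RP4 trbK to the transferred DNA under expression signals that work in your strain. This shields recipients from further mating. Position matters for your screen: within the transposon, trbK stays in every mutant and could influence fitness. A backbone copy avoids that, but its protection should be transient and remains unproven. Build both.

Next, pilot these and the parent vector at one, ten and twenty donors per recipient, with three replicates and identical recipient inputs and durations. Select against donors, then count mutants and all surviving recipients. Express survival relative to a mock mating without donors. Do not assume that protection holds at twenty.

Rebuild using whichever condition yields the most mutants per mating, preferring the backbone version if it performs comparably. Confirm that distinct barcodes per gene have increased before repeating the acetate selection.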